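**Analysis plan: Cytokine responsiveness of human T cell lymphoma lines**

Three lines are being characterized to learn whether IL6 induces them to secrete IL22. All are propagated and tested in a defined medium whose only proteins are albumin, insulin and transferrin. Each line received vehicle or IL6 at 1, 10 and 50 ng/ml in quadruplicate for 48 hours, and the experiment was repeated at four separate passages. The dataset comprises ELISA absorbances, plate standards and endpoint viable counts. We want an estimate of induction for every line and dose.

**Rationale.** Induction will be estimated against matched vehicle wells. That contrast can overstate the independent action of IL6 in lymphocytes kept alive with IL7, which may enhance IL22 output while inducing little itself. The evidence for this is limited to one mouse line, but such cultures warrant a washout followed by stimulation with and without IL7. Our medium contains no IL7, nor the other possible enhancers TNFα and IL1β, so the existing wells are sufficient.

**Procedure.**

1. We will fit a four-parameter logistic curve to each plate's standards and convert absorbances to concentrations, correcting for dilution. Samples above the range will be diluted and measured again.
2. Readings below the quantification limit will be flagged. We will run the analysis with these set first to zero and then to the limit, to see whether the conclusion depends on them.
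3. Quadruplicates will be averaged within each line, dose and passage. Passage is the unit of replication, because wells seeded from one flask are not independent. Wells will be excluded only for documented technical faults.
4. For each passage, we will calculate induction = mean IL22 with IL6 − mean IL22 with vehicle. This is the primary outcome.
5. We will report the average of the four differences with a 95% confidence interval, calculated as mean ± 3.18 × SD/√4. Every dose will be plotted with the individual passages visible.
6. We will divide the amount of IL22 in each well by its viable count and repeat the calculation. An increase that disappears after this adjustment may reflect greater cell number rather than greater secretion.

**Interpretation.** A reproducible increase that persists per viable cell will be reported as IL6-induced IL22 secretion in that line. A flat curve will be reported as no detectable induction at these doses within 48 hours.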